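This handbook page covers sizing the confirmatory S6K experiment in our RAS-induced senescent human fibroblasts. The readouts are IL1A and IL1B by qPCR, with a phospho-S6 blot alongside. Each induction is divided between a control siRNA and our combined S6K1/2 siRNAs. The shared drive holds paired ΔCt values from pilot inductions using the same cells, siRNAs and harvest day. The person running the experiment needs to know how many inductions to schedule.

Knockdown data overstate the expected effect when they are used to plan for an inhibitor such as LY2584702, which suppresses phospho-S6 but lowers these transcripts only slightly. Here, both the pilot and the planned experiment use the same knockdown and endpoints. The pilot is the right source, so use the ordinary calculation.

1. Calculate the mean paired ΔCt difference for each gene and call it δ. This directly estimates the effect you will be testing. If it is recorded as a fractional reduction r, convert it with δ = −log2(1 − r), because the analysis is done in cycles.

2. Calculate s, the standard deviation of those differences. Average technical wells first, since the independent unit is the induction.

3. Schedule about 9.5(s/δ)² + 3 pairs, rounding up. This gives 80% power at two-sided α = 0.025, which allows for testing two genes. For illustration, δ = 1 and s = 0.6 would call for seven pairs. Use the larger of the two genes' counts, and add a margin if the pilot was small, because its estimates will be imprecise.

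4. Keep the siRNA amounts, transfection timing and harvest day unchanged, because the estimate applies to those conditions.

5. Include 25 nM Torin1, refreshed every two days, with its own vehicle control. It shows that the assay can register a fall in the transcripts.

6. Confirm loss of both kinases directly, since phospho-S6 is only an indirect guide to depletion. Check that growth arrest persists, so that lower cytokine expression cannot be attributed to escape from senescence.

7. Run a paired test on the new ΔCt values for each gene, and report the reduction with its confidence interval so that readers can judge its size. State the conclusion as an effect of S6K1/2 depletion, because that is the treatment tested.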